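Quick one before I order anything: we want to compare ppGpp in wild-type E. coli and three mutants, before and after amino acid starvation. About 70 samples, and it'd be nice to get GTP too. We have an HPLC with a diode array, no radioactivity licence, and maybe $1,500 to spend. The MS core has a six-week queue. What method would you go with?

I'd use your HPLC with a strong anion exchange column, which measures ppGpp and GTP together. Column, guards and standards should just fit your budget. Ion-pair C18 is riskier here, since ppGpp can be hard to quantify and its peak may split without regular EDTA washes, probably from metal buildup.

Rapidly filter about 10 OD600 units of cells without washing, drop the filter into ice-cold 1 M formic acid for 30 minutes, then spin and freeze-dry the supernatant. Avoid pelleting live cells, since ppGpp changes within seconds. On a 4.6 mm column, start with 0.01 to 0.8 M ammonium phosphate, pH 3.5, over 40 minutes at 1 mL/min, reading 254 nm. Retention shortens with use, so confirm peaks by spiking every 10 to 20 runs.

Pilot wild type first, before and after starvation, with a ppGpp spike to check recovery. Starved levels should be clear, but basal levels may be undetectable. If those matter, book the MS core now and keep duplicate extracts at −80 °C.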